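The capsule sugars of group B Streptococcus end in sialic acid. Fluorescent probes made from them should reveal B cells with matching antibodies, but also stain others, probably through Siglec receptors that bind this sugar. Requiring two colours of the probe does not help, since the unwanted cells take up both. In general, a second positive test adds little if the same outsiders pass it.

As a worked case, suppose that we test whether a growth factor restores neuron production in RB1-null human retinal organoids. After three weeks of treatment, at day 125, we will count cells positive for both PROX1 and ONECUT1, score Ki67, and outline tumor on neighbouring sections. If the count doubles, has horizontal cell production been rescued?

Here again, paired positive signals define a population among cells that were never shown to lack them. Abnormal cells can switch on several genes of another lineage together, and so be counted as members. The two horizontal markers are our two colours, although the overlap comes from gene expression and not from stray probe binding. Proliferating cone precursors in these organoids stain for PROX1 and can transcribe ONECUT1. The apparent rescue might therefore be faster tumor growth, with single-cell profiles showing a smaller horizontal share.

Blocking cannot remove a protein that is really there, and neighbouring sections cannot say which cell contains it. Instead, stain nuclei, PROX1, Ki67 and a cone marker together. Choose among RXRγ, CRX and OTX2 by requiring tumor labelling without loss of control neurons, as the scheme remains unbenchmarked. Count PROX1-positive, cone-negative cells through z-stacks, report numbers per organoid, and check cycling candidates with VSX2 to exclude progenitors.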